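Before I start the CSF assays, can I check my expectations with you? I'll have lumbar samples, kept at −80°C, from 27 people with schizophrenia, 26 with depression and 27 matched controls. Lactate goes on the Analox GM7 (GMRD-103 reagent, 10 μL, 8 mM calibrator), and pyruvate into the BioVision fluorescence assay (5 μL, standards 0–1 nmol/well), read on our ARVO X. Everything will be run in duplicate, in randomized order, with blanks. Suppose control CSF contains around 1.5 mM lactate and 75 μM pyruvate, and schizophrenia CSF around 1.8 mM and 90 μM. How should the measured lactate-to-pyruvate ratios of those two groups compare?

The underlying ratios are 1,500/75 and 1,800/90, both 20, so I'm looking for something that would distort the groups unequally.

First I'll check range, since a flattening pyruvate response would inflate the schizophrenia ratio. Five microlitres contains 0.375 nmol at 75 μM and 0.45 nmol at 90 μM, both near the middle of the standards. Lactate at 1.5 to 1.8 mM is below the calibrator, but is an ordinary resting blood concentration, well within what the Analox is built to measure. Even a 0.1 mM offset would separate the ratios by only about 1%. Range isn't a problem.

Next I wonder whether CSF has the properties these methods rely on. The Analox measures oxygen consumed by lactate oxidase, and clear, nearly cell-free fluid suits it. The pyruvate kit assumes that peroxide generates fluorescence as efficiently in the sample as in standard buffer. CSF contains more ascorbate than plasma, which can suppress that reaction. However, a shared proportional loss would raise both ratios equally. Even an illustrative fixed loss of 15 μM would give 25 and 24, only 4% apart. A substantial false difference would need much heavier suppression or different interference between groups, and nothing here points to the latter. Spiking pooled CSF from each group with pyruvate would check recovery if the absolute ratio matters.

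I expect essentially equal measured ratios, nominally about 20 in each group, with lactate and pyruvate each about 20% higher in schizophrenia. I'd report both concentrations alongside the ratio, because the ratio alone would hide their shared rise.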